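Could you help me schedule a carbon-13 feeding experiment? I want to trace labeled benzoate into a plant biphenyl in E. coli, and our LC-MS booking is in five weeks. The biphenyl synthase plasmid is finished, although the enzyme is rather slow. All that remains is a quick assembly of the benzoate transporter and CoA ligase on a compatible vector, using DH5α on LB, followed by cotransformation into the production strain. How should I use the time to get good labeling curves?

Your remaining plasmid would make benzoyl-CoA in a cloning strain that has no synthase to use it. That is the main threat to your booking. Basal expression and benzoate traces in LB can apparently tie up enough CoA to prevent correct clones from growing.

In week one, add the synthase gene to that same assembly. It releases CoA, and E. coli supplies its cosubstrate, malonyl-CoA. Its slowness should matter little against a trace flux, and you can keep the copy on your finished plasmid. Expect the three-gene construct to come more readily than the pair.

In week two, sequence candidates completely. In week three, assay benzoyl-CoA formation in extracts, and check uptake through growth across benzoate concentrations, with and without inducer, against a transporterless strain. A clone that had lost either function could grow well and ruin your labeling curves.

In week four, cotransform and run an unlabeled pilot to choose a tolerated dose and sampling times. Feed the label in week five.

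CoA trapping remains an inference, and reliable cloning success rates are unavailable, so start now.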